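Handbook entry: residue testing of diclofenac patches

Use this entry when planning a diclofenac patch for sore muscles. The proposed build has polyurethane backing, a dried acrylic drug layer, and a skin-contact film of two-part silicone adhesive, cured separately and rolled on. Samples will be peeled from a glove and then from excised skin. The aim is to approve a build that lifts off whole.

1. Hold off on the full batch. In pirfenidone patches, Liveo MG 7-9850 silicone pressed onto DURO-TAK 87-2852 acrylic stays behind on peeling, whereas a thick enough coat cured on the acrylic holds. That isn't established for diclofenac, but a similarly weak bond would leave adhesive on the wearer.
2. Cut four strips from one dried drug sheet, so that all share the same acrylic.
3. Press cured silicone onto two, at about 10 and 20 mg/cm². Spread liquid silicone on the others at matching weights and heat-cure it there. For MG 7-9850, mix 1:1, degas, and cure at 80 °C for 20 minutes. Both weights matter, because with that cure the pirfenidone patch needs more than 10 mg/cm².
4. Peel each strip from a glove and look for residue, which reveals a failed bond.
5. Assay diclofenac after heating, since heat degrades some drugs.
6. If the pressed strips stay whole, confirm on excised skin and keep that build. Otherwise, try liquid coating first, and adopt a weight that peels cleanly.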